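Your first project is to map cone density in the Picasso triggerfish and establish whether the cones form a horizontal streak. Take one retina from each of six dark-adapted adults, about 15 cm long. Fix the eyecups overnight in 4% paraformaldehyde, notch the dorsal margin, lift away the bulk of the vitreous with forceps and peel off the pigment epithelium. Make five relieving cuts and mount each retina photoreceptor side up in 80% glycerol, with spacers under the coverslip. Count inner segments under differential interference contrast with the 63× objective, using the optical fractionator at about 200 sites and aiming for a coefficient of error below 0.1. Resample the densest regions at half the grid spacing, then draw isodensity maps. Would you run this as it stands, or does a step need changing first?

We are comparing one part of a retina with another, so what would hurt us is a step that treats regions unequally and makes or hides a band.

Let's start with dark adaptation. In many teleosts it makes the cones elongate and the rods contract, so the inner segments may lie at a different depth than in a light-adapted eye. That shouldn't change their number per unit area, and we can focus through the layer. It also draws the melanin back and helps the pigment epithelium separate, which is why we want it. Peeling could still pull off some cones, but fish cones usually form a regular mosaic, so torn patches or leftover pigment should be recognisable as we count.

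Could the mount distort things? We remove only the bulk of the vitreous, but what remains lies underneath, away from our optical path to the cones, and the spacers prevent crushing. Fixation may shrink the tissue somewhat, but glycerol spares us dehydration, and modest shrinkage would shift absolute densities without plausibly creating a horizontal band in six fish. The relieving cuts disturb mostly their own edges, and the dorsal notch tells us which way is horizontal.

Then we ask whether the dense regions are harder to count than the sparse ones. Cones there will be thinner, but inner segments are typically a few micrometres across, well within the resolution of a 63× objective, and their size and arrangement distinguish them from rods. The members of double cones should be resolvable too.

Finally, could we step over a narrow streak? About 200 sites gives us roughly fourteen rows across the retina, enough to catch a band of ordinary width or its flanks, and halving the spacing quadruples the sampling where density peaks. The coefficient of error describes the total count more than the map's shape, but six independent maps will show us whether the shape repeats. Using similarly sized adults keeps growth from confusing that comparison.

None of these gives us a reason to alter a step. I'm confident the method can answer the question, and we should run it as it stands.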